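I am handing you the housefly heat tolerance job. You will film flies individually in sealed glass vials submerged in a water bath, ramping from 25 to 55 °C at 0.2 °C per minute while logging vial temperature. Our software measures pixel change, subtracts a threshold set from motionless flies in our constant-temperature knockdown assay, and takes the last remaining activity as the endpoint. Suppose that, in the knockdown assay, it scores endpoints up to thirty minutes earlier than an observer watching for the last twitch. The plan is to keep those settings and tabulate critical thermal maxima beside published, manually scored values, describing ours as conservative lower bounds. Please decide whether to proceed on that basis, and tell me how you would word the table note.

Thirty minutes at 0.2 °C per minute is 6 °C, so my first thought is that our values would simply run low. But that delay comes from constant temperature, where a fly can twitch feebly for a long time. Rising heat should compress that phase, so I cannot transfer the size of the error. Can I at least keep its sign?

That requires the software to miss real movement without ever scoring false movement afterwards. Since it takes the last activity, a single late artefact is enough to break the bound. Thermal lag does not worry me, because the ramp is slow and vial temperature is logged. Ordinary camera noise should already be covered by the threshold.

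The bath, however, is also part of the optical path. Water warmed from 25 to 55 °C releases dissolved gas, and bubbles grow on glass and detach. Convection can make the image shimmer, while moisture inside a sealed vial can condense or shift, and a heated carcass can curl. All of these change pixels, several increasingly so after the fly has stopped. A threshold set at a steady temperature may not cover them. Houseflies generally fail somewhere in the forties, leaving perhaps forty or fifty minutes of filming in which a false event could push the endpoint upwards.

I cannot say how often that will happen, but I am confident that the lower-bound claim is unsupported. Published values also depend on ramp rate and on whether the observer scored loss of posture or the last twitch.

I will therefore proceed without that label. First I will run dead flies beside live ones through a full ramp and reset the threshold from their traces. Then I will check each automated endpoint against the video, correcting it to the last real movement.

Once that is done, my note will read: "Values are vial temperatures at last movement during a 0.2 °C per minute ramp in sealed vials, detected automatically and verified visually. Published values were scored manually under their own protocols, and methodological differences may act in either direction."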